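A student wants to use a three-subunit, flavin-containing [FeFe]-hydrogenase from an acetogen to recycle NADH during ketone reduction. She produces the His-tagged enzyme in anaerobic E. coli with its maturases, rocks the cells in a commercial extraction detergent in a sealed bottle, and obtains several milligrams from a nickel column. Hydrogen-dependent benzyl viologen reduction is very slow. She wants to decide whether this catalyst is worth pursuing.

**Does the slow rate justify abandoning the enzyme?**

No. Detergent lysis can cut a multisubunit hydrogenase's activity by tens of times while still allowing purification. Milligrams recovered do not establish that the catalyst survived.

**How should she prepare the next batch?**

She should sonicate in nitrogen-saturated 50 mM Tris-HCl at pH 7.5, with 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol, 2 mM flavin mononucleotide, lysozyme and DNase I. She should pulse below 10 °C and flush the pellet, suspension and extract with argon. These precautions can preserve activity, so the sealed bottle is a poor reason to prefer detergent. Because some hydrogenases reportedly fade faster without fresh dithionite, she should also try including and omitting it, after checking resin compatibility.

**How can she tell whether extraction was responsible?**

The evidence across enzymes is thin, so she should divide one pellet between the two methods, match the additives and compare activity per milligram in extracts and eluates. She must then test NADH formation separately, since dye reduction does not demonstrate it.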